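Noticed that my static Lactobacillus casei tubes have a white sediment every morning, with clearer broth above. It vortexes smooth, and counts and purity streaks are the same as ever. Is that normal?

Yes, that's normal. Lactobacillus casei is nonmotile, so in an unshaken tube the cells gradually sink, leaving a white or cream sediment with clearer broth above. It is especially obvious by morning, when the culture is dense and growth has slowed. A sediment that vortexes smooth, together with unchanged counts and clean purity streaks, is just what a healthy culture should give you.

There's no need to change the medium or start shaking the tubes, since this organism grows well in static culture. The settling only matters when you handle it:

- Vortex just before taking an inoculum, an OD reading or a sample for counting. Otherwise you will get too few cells from the top or too many from the bottom.
- If you are working through a rack, mix each tube as you reach it, and read cuvettes promptly, because the cells settle there too.
- Check that the sediment has lifted completely, particularly in conical tubes, where a plug can stay in the tip. A flick or a few strokes with a pipette will free it.
- Keep the mixing consistent for plate counts, say ten seconds at the same speed. The cells often grow in short chains, and each chain or clump gives only one colony.
- Dilute overnight cultures about tenfold for OD readings, and blank against the matching diluted medium, since a full culture is usually beyond the linear range.

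The sediment by itself doesn't tell you how fresh a culture is, because live and dead cells both sink, so keep going by your usual incubation time when you subculture.

It would only be worth another look if the pattern changed, for example to flakes that won't disperse, a surface film, a new colony type or falling counts. In that case, restreak from your frozen stock. As things stand, just mix the tubes and carry on.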